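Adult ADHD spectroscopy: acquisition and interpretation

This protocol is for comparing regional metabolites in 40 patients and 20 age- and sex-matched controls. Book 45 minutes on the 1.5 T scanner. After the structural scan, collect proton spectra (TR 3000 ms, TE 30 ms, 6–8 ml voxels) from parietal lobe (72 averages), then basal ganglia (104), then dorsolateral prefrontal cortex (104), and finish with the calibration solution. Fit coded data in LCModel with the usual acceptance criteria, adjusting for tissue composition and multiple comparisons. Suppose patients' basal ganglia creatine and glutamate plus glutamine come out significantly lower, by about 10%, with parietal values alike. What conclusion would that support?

The fitted concentrations reflect signal area from mobile metabolite protons in the voxel, so we should ask what could remove a tenth of that area if the groups' chemistry were identical.

The main candidate is poorer spectra in restless patients. The basal ganglia are harder to shim and are scanned later, so matching parietal values cannot fully exclude this. However, modest movement mostly broadens lines while preserving their area, and LCModel fits the lineshape. Losing 10% through phase cancellation would take roughly 25 degrees of scatter between averages across the patient group, or much more in a subset. That is substantial for adults during a five-minute acquisition, and the worst spectra should fail your acceptance criteria. A bias of a few percent is more plausible, especially for the overlapping glutamate and glutamine signals, while the strong creatine singlet is more robust. If movement were responsible, you would expect broader lines, lower N-acetylaspartate and choline too, and a deficit concentrated in the poorest spectra.

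The other candidate is a difference in signal scaling. Extra cerebrospinal fluid would dilute the metabolites, but your tissue adjustment addresses that. A calibration or coil-loading error should also shift the parietal values. Relaxation differences would have to be large to cost 10% at this short echo time and long repetition time.

The result would therefore support modestly lower basal ganglia total creatine and glutamate plus glutamine in adults with ADHD, with no detectable parietal difference. Report linewidths and exclusions by group, and use the calibrated concentrations, since ratios to creatine would hide the parallel fall. Calling the effect regionally specific requires a group-by-region interaction. These are bulk tissue pools, so the finding would not by itself establish reduced glutamate transmission or a cause of ADHD.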